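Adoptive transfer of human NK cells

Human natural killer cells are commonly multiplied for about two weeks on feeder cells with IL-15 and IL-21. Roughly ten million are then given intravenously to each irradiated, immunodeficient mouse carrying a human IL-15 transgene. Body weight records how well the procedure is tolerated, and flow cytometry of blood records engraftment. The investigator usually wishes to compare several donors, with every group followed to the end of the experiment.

Although feeding cytokines until harvest seems natural, it delivers activated cells that can cause acute, donor-dependent weight loss within 48 hours. Wash the cells and culture them without any cytokines, including IL-15, for the final two to four days, with two as the default. This can prevent the reaction without reducing engraftment. Irradiation aggravates the loss, so condition lightly four days before transfer, starting at 0.9 Gy for NOG-IL-15 mice. Evidence is limited and results vary among laboratories. Verify the approach for each donor by comparing daily weights with those of irradiation-only controls.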